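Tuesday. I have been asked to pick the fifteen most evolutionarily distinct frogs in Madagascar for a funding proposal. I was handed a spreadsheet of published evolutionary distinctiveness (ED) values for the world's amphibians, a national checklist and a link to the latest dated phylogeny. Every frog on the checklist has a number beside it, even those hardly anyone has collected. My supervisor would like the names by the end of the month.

I could just sort the column, but how did frogs that nobody has sequenced get a score? Those values were probably imputed, and I cannot treat them like the rest. Scores from an incomplete tree can hold up well. A genus or family mean, however, tends to be over a third too high, and sharing out relatives' ED comes in about a third to a half too low. A hybrid can be right on average and still misplace individual frogs.

First I will mark each score's origin and method. I will count imputed species above or near fifteenth place, then look well below it for underrated ones. If none could plausibly qualify, this matters little.

Next comes the main job, which is estimating where the missing species sit. I need the best-sampled dated tree of the whole clade. I will fix its molecular topology, constrain each absentee to its genus or family, and sample complete trees using PASTIS and MrBayes with a pure-birth prior.

For every tree I will run picante::evol.distinct with type = "fair.proportion". That divides each branch's length by its number of descendant species and sums from root to tip.

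Then I will rank by median ED, filter to Madagascar only afterwards, and note how often each frog makes the fifteen.

Labs disagree about how well imputation performs, so I must check it here. I will plot old scores on y against new on x, coloured by method, and calculate median log(old/new) for each method and clade. Tree-derived points should lie near the 1:1 line. If they drift, I will examine dating and sampling. I should also watch for oversplit genera, which lower ED even on complete trees.

If the trees prove impossible, I will rank tree-derived scores and judge the others on independent evidence. A split from the closest living relative older than the cutoff ED supports inclusion. Frogs without evidence either way stay unresolved.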